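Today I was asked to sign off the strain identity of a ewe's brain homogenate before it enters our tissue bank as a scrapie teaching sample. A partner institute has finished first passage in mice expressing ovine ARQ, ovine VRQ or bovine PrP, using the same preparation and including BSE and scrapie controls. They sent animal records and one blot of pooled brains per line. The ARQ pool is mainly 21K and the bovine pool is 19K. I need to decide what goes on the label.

Neither pool settles my label. Scrapie often turns up as 19K in bovine PrP mice, while BSE can give 21K in some ARQ recipients. I'll request separate blots of all positive brains and count each pattern, including mixed ones.

Meanwhile, I can work out transmission efficiency per line as the proportion infected times a survival weight, ignoring negatives that died before day 100. Mean survival of positives under 200 days earns 1.00. The 200s earn 0.83, the 300s 0.67, the 400s 0.50, the 500s 0.33 and anything longer 0.17. If VRQ comes out below both ARQ and bovine, I must treat the sample as BSE-like.

I also want the bovine glycoforms, because a dominant diglycosylated band would point towards BSE.

This approach rests on sparse goat evidence, so for a sheep I'll lean on whether the controls separate properly. Low titre could skew it, and it is untested on mixtures. I'll label the sample scrapie only if ranking and blots concur. Contradictory findings or poor transmission throughout will leave it marked unresolved.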